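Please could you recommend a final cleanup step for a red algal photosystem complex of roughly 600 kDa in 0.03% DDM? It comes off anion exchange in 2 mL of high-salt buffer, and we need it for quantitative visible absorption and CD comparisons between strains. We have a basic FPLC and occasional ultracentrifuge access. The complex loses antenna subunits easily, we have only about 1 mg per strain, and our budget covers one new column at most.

I'd use a sucrose gradient and save the column money. It is gentle, separates intact complex from detached antenna and most free pigment, and handles all your strains side by side in one overnight run.

Pour 0.3 to 1 M sucrose gradients in your usual low-salt buffer with 0.02 to 0.03% DDM. Split each sample between two SW41 tubes, about 1 mL each, first checking that a drop floats on the lightest solution and diluting slightly if it sinks. Spin at about 36,000 rpm for 16 to 18 hours at 4 °C, then collect the main band with a syringe under dim light. Avoid spin concentrators where possible, because they also concentrate DDM and can strip the antenna.

Pass each band through a PD-10 desalting column into one shared batch of DDM buffer, which also serves as your blank. Measure the same day at a red-peak absorbance of about 0.5 to 0.8, and check antenna content on a gel so that preparation losses aren't mistaken for strain differences.

Loose carotenoid may also carry over unequally, even when gels match. If strains show a carotenoid-shaped difference at 350 to 520 nm, rerun them in parallel on fresh gradients and recheck antenna content. A feature that vanishes while the red difference stays constant points to loose pigment.

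If ultracentrifuge time is too scarce, buy a Superose 6 Increase 10/300 GL and run 0.5 mL injections cold at about 0.3 mL/min. Expect severalfold dilution, and test wild type first for antenna loss. Desalting alone is unlikely to remove loose carotenoid, so rely on it only if a native gel already shows one clean complex and you are comparing just the red region.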